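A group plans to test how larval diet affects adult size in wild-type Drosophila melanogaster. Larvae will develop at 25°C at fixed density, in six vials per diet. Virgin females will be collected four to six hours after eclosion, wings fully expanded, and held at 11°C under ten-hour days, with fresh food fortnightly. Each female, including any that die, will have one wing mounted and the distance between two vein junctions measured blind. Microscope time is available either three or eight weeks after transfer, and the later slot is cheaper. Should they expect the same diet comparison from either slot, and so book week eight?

The measurement is a distance between two vein junctions, so I need to know whether a wing at eight weeks is interchangeable with a wing at three. Its dimensions are set during development and expansion, after which the blade is essentially hardened cuticle that neither grows nor molts. These females develop at 25°C and enter the cold with their wings already expanded, so the familiar effect of low rearing temperature on size has no opportunity to act.

The females themselves will not stay uniform. At 11°C under short days, many should enter reproductive dormancy, and its depth could vary with larval diet. Fat stores, ovaries and body mass could all diverge over the extra five weeks. That would worry me if size were being measured by weighing, but using up reserves does not move a vein junction.

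Survival could also differ by diet. If small, poorly fed females died sooner, the survivors at week eight would be a more selected group than those at week three. However, every female is measured, including those that die, so the sample contains the same individuals on either date.

That leaves the condition of the wings. Older flies can have frayed margins, but cold flies move little, and fraying generally leaves the spacing of junctions intact. A dead female could lie in a vial for up to two weeks between food changes, though that is possible under either schedule, and wing cuticle lasts far better than soft tissue, especially in the cold. I see little reason to expect enough unreadable wings, concentrated in one diet, to shift the comparison.

Finally, vials on the same diet may differ from one another, but those differences arise before eclosion and are carried equally into both slots. Six vials per diet provide replication, fixed density controls crowding, and blind measurement works equally well on either date.

I would expect the same diet comparison from both slots, apart from ordinary measurement error. They should book the cheaper one at week eight and proceed as planned.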